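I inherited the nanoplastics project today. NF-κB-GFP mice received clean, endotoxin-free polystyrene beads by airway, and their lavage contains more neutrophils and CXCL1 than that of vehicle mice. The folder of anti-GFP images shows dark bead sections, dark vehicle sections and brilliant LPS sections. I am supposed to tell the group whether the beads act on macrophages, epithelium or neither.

Images like these can arise when a gentle stimulus induces enough chemokine to attract neutrophils but too little GFP to stain. That explanation is likely rather than proven, but my LPS slides cannot refute it, since they only test strong activation. I therefore cannot answer "neither" or cross off either cell type.

I need to measure the cells' own transcripts. I will find the peak by whole-lung qPCR, then collect bead, vehicle and LPS groups, with four independent preparations each and extra macrophage samples at 3 and 6 hours. I will sort lavage macrophages away from neutrophils and recover type II cells from dispase digests by removing leukocytes and fibroblasts.

In each fraction I will assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtracting the mean Ct of Actb and Hprt gives ΔCt, subtracting the same fraction's vehicle ΔCt gives ΔΔCt, and induction is 2^(−ΔΔCt). Wherever several targets climb reproducibly, I have a responder, even if it is dark in every image.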